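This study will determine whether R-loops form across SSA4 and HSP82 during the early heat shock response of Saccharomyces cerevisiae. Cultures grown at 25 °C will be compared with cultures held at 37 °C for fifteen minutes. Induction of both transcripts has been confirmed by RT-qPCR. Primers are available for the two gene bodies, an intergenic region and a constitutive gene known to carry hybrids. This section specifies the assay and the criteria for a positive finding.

The customary first choice would be S9.6 immunoprecipitation of purified DNA, with the constitutive gene as proof that it worked. A negative result would be uninterpretable, however. Hybrids at rapidly induced genes can escape that assay while the control succeeds, probably because they do not persist through extraction without fixation.

We will therefore use R-ChIP. Strains carrying FLAG-tagged RNase H1 or empty vector will each be sampled with and without heat shock. All cultures will be crosslinked before centrifugation, at their own temperature, in 1% formaldehyde for ten minutes. After quenching, lysis and sonication, 2% will be retained as input and the remainder precipitated on anti-FLAG agarose. Recovered DNA will be expressed as percent input, approximately 2 × 2^(Ct_input − Ct_IP). We will not normalize to the constitutive gene, which heat may repress.

A gene will score positive only if its signal increases with heat and surpasses both the intergenic region and the shocked empty-vector sample. Because occupancy is indirect evidence, and support for the method's advantage is narrow, each gene will be judged separately across independent cultures.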